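A steering field also changes swimming speed

Bull sperm carrying magnetic microcaps swim about 1.6 times as fast along their paths in a static 5–10 mT steering field as without it. The usual approach treats the field as setting direction only, and measures speed with the magnet removed. That underestimates guided path speed by about 40%. Watch for this whenever you measure a cell-driven magnetic swimmer without the field it will work in, or compare groups recorded with and without a magnet.

The field does not detectably change how often the flagellum beats. Instead, each beat carries the swimmer farther, so an unchanged beat frequency is no assurance of unchanged speed. One possible explanation is that the field restrains the head's side-to-side turning, which alters the shape of the beat. Another is that aligning the cap changes the swimmer's path and reduces drag from the chamber wall.

Run and assess capped sperm with the static field on. A 5 mT field gives most of the speed gain, and doubling it to 10 mT adds little. Even then, capped cells remain slower than free ones. A workable way to measure path speed is to record at 500 frames per second for three seconds and smooth the positions over about 0.1 seconds. Take beat frequency from flagellar curvature or the cap's side-to-side oscillation, then compare frequency and distance per beat separately. Faster paths are not always straighter, so base travel times on progress toward the target.

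The gain holds for 20 µm caps in a watery medium near a permanent magnet, whether the head rolls freely inside the cap or is locked in place. It is not established that it carries over to other bulls or species, or to other caps, fluids, channels, field strengths or field sources. In those cases, follow about ten swimmers in your own setup with the field off, on and off again, measuring both path speed and straight-line progress. If you need a provisional figure for a similar system, try 1.6 times the field-free path speed, and drop that factor if your check shows no gain.

If the swimmer will work in a field, choose designs and plan timings from measurements made in that field.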